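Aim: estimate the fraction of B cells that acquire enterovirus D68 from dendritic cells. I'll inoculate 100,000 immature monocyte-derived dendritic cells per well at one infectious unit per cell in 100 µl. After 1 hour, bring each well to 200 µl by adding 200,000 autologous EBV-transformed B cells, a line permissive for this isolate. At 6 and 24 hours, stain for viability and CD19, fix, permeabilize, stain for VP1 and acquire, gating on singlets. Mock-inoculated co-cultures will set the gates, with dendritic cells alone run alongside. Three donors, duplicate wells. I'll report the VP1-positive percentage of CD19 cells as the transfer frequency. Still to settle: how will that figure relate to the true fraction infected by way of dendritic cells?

If I imagine this figure turning out wrong despite clean controls, I have to ask how else a B cell could become VP1-positive. The mock wells contain no virus and the dendritic-cell-only wells contain no B cells, so neither tests direct infection. Working backwards, I reach the one-hour step, where the volume goes from 100 to 200 µl without the inoculum ever being removed. Permissive B cells are being added straight into it.

Would enough remain to matter? Each well starts with 100,000 infectious units, or 0.5 per B cell. The dendritic cells would have to clear nearly all of that within an hour, which is unlikely for a small virus diffusing through this volume. If half remains, a rough Poisson estimate gives up to 22% of B cells infected, assuming the titre applies to this line. Incomplete adsorption would lower that, but even a few percent could rival or exceed true transfer.

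Timing doesn't separate the routes either. At 6 hours, directly infected cells may already be making VP1, and by 24 hours, spread between B cells can amplify either source. I also considered B cells stuck to infected dendritic cells, but singlet gating should make that a much smaller error.

I therefore expect the figure to overestimate infection by way of dendritic cells, possibly by enough to account for nearly the whole signal. As planned, it measures VP1-positive B cells from all routes. I would wash the dendritic cells thoroughly before adding B cells, and expose separate B cells to the final wash to check carryover. I would also run B cells with inoculum incubated without dendritic cells, as a comparison rather than a value to subtract. After washing, the 6-hour reading is the better estimate of initial transfer, though it may miss cells with little VP1, while the 24-hour reading includes secondary spread.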